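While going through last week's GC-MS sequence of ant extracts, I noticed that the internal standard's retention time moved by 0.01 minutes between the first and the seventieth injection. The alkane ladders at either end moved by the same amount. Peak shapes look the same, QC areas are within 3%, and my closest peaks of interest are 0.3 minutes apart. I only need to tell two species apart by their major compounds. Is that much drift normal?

Yes, that's normal, and 0.01 minutes over seventy injections is very good stability. It amounts to 0.6 seconds, or a thirtieth of the gap between your closest peaks, so there is no realistic risk of confusing them. The ladders moved by the same amount, which means your retention indices are effectively unchanged, and the steady peak shapes and QC areas show that the system behaved throughout.

You can process the whole sequence as one batch, without realignment or reruns. A retention window of about 0.05 minutes either side of each target will comfortably cover the drift, with the mass spectrum confirming identity, and either ladder will do for calculating indices. From there, go ahead and compare the relative areas of the major compounds between your two species.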